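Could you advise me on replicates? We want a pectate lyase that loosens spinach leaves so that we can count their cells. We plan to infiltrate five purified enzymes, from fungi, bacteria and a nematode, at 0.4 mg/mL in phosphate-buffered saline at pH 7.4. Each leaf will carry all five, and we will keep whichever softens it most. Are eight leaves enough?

Variation between leaves is the usual concern, but you have covered it by comparing within each leaf. I would look instead at the one condition imposed on candidates of mixed origin. Whichever happens to be suited to it gains an advantage, and replication only measures that advantage more precisely. In mapping accessible DNA, for instance, the reaction temperature that suits unfixed nuclei gives fixed ones a weaker promoter signal than a hotter reaction would.

Your inherited setting is pH 7.4. An acid-preferring lyase can barely yellow a leaf there, yet macerate it within hours at its optimum, so you could discard your best reagent.

Settle the buffers before the replicates. Assay each enzyme on polygalacturonate from about pH 3.8 to 10, following absorbance at 235 nm. Dialyze each into buffer at its optimum, avoiding phosphate, which precipitates calcium. Then run a pilot at equal protein and calcium, with each enzyme beside its own final dialysate. Choose the number of leaves from the scatter in those paired differences.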